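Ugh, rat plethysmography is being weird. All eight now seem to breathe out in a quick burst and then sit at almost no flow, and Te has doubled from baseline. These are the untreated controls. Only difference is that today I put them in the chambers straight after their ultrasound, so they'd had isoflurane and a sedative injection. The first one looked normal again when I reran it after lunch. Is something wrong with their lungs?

Their lungs are very probably fine, and this looks like the sedative, with some early contribution from isoflurane. Sedated rats breathe slowly, exhale passively in a quick burst, then pause before the next breath. The software usually counts that pause as part of Te, so it can double without any obstruction. All eight changing together, and the first recovering after lunch, fits that well.

Here is what I'd do next.

1. Keep them warm and watch them until they are fully alert. Sedated rats cool quickly, which prolongs recovery and also distorts tidal volume estimates in whole body plethysmography.
2. Look at the raw traces. A brisk expiratory peak followed by a flat pause fits sedation, whereas obstruction tends to give reduced flow that continues through expiration. Ignore any rise in Penh, because the timing change alone can inflate it.
3. Rerun all eight after at least 24 hours, or 48 if the sedative is long acting, at the same time of day as baseline. Allow about 30 minutes to acclimatise, then record 10 to 15 minutes of quiet breathing, excluding sniffing and grooming. If rate and Te return to baseline, you have your answer.
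4. If they all still look odd, check the chamber seals, bias flow, calibration and breath detection settings, and run a rat that wasn't sedated. An abnormal trace from that rat points to the equipment or room conditions.

Flag today's recordings as sedated and leave them out of the comparison with baseline, including the after-lunch rerun, as some drug effect may have remained. In future, do plethysmography before ultrasound or on a separate day, using the same order in every group. If treated animals went through today's sequence, repeat those too.

Call the vet promptly if any rat has laboured breathing, blue or pale extremities, or is slower to wake than expected for that drug.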